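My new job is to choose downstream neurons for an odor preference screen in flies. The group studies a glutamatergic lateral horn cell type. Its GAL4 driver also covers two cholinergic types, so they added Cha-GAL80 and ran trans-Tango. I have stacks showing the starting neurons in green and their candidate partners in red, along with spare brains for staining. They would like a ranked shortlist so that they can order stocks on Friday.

The ranking depends on which cells started the trans-Tango signal. It is tempting to assume that Cha-GAL80 removed both cholinergic types and simply rank the red clusters. But a whole group can express the gene and still escape the corresponding GAL80. In the clock system, Clk206-GAL4 with cry-GAL80 can leave CRY-positive s-LNvs and DN1as labeled beside the intended DN2s. If something similar happened here, we could spend months screening another neuron's partners.

First, I'll list all three parent types as possible sources. Each stays until counterstained brains of this genotype show it without the green reporter. Finding one cholinergic type silenced won't clear the other.

Second, I'll inventory green somata brain by brain, using position and positive identity markers. Absence of a cholinergic stain is too weak a basis for naming the target.

Third, I'll account for any surviving unwanted cells from their known single-cell anatomy. One missing branch won't persuade me that a type is absent, since thin fibers can be invisible.

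Fourth, I'll provisionally give the remaining green branches to our target. Where types share a path, or a neighbor's anatomy is unknown, I'll leave ownership open. Red cells associated with those regions could be partners of either type. If the target turns out to be labeled alone, I can skip this sorting.

Fifth, I'll confirm the arbor, especially its terminals, with an independent, narrower driver. A faint split-GAL4 may need 20xUAS-6xGFP for the anatomy. That line gets its own soma inventory, because it might include the same neighbors.

Last, I'll repeat trans-Tango with the independent driver and rank recurring partners highest. Sorting green fibers cannot by itself tell me which cell turned a partner red. On Friday I can supply the source inventory and a provisional list, with every candidate seen only in the original cross marked as unconfirmed.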